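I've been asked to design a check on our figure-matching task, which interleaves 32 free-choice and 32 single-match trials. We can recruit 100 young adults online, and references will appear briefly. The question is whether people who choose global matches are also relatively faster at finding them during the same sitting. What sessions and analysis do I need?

I'd naturally use one visit, so all my evidence would share an occasion. Agreement under fixed circumstances can vanish when they change. That is the trouble with instructed-level letter scores, which have good split-halves but retest at 0.3-0.4, probably through passing states. Matching can retest near 0.7 despite a low, uncertain split-half.

To make that mistake, though, I'd have to extrapolate to another day. My question concerns convergence within a sitting, and one session measures that directly.

I'll book the single visit. Preference will be the mean of global (+1) and local (−1) choices, and speed bias the median correct local minus global time on single-match trials. I'll report their correlation with its interval.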